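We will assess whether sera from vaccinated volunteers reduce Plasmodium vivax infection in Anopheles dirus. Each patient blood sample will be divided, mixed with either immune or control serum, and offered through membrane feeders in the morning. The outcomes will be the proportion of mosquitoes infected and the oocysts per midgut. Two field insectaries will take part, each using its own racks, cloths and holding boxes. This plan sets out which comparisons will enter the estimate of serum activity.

The customary analysis would pair cups by blood sample and feeding time and include all engorged females. That leaves housing uncontrolled. In one Anopheles coluzzii colony fed one cultured P. falciparum strain in the afternoon, dark enclosure around the feed increases infection frequency and oocyst numbers over standard lighting, although feeding time is the same and meal size is not detectably different. The effect is not established for A. dirus, P. vivax or morning feeds, but we will not presume it absent.

1. One lighting and enclosure regime will apply to both serum groups before, during and after feeding, and staff will log each stage.
2. Every room, rack and box used will hold both groups.
3. Within each feed, we will compare proportions infected and calculate oocyst reduction as 1 − (immune mean / control mean).
4. Pairs with one cup covered and the other uncovered will be reported as confounded, since covering only controls could exaggerate activity and covering only immune cups could conceal it.

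The primary estimate will use only pairs handled identically at all three stages.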